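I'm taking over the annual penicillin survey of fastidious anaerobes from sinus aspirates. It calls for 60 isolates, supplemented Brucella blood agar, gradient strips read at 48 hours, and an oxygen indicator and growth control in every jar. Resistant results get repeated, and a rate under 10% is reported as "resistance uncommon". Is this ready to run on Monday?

A leaking jar is the obvious fear, but the indicators and growth controls would expose one.

The weak point is that only one kind of answer gets questioned. If a test's errors fall mainly among the answers accepted on sight, the procedure can look careful year after year without catching any.

Our unquestioned answer is "susceptible", and that is where penicillin strips go wrong in these anaerobes. They tend to read low even on the proper medium, and no one has shown why. We could slip under 10% while the real rate is well above it.

So the plan needs an addition: agar dilution on every strip-susceptible isolate, with the same breakpoint, reference strains and a 48-hour anaerobic reading. If I can't arrange that, I'll drop the word "uncommon". I'll give the count by strip, and state that susceptible results were unconfirmed, that strips can miss penicillin resistance in these organisms, and that the true frequency may be substantially higher.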